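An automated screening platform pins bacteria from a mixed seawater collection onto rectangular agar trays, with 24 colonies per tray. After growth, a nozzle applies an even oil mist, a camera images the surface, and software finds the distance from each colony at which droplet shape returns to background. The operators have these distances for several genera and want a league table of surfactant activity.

Start with what the software detects, which is the point where surfactant falls below an effective level. Imagine two colonies releasing equally active material. One product moves freely, while the other barely dissolves and accumulates at its source. The first gives a longer distance. Now make the second somewhat more active, and it can still lose. No improvement in camera precision can separate activity from mobility using that single number.

Removing the journey supplies the missing information. From an unsprayed duplicate tray, transfer each colony into 500 µL of sterile water and vortex for 10 seconds. Matching optical densities is sensible if growth differs. Dispense 20 µL onto level Parafilm, image after one minute and obtain the diameter D. With water and 1% SDS as references, compute (D − D_water) / (D_SDS − D_water).

This score ranks water-extractable activity, while the original distance ranks reach. A high score with a short distance suggests retention at the colony. Because the size of the bias cannot be predicted, give every isolate both columns in the table.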